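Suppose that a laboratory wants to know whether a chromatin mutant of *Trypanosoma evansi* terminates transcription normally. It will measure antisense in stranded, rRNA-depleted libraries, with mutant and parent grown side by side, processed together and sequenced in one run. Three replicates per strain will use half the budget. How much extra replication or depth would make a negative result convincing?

Batch effects are the customary objection, but the strains are handled together throughout. The harder problem is that the measurement covers a mixed population, whose commonest members set the reading however much the rare ones change. A drug suspension can likewise keep its average particle size by light scattering while sparse needles grow, probably fed by dissolving fine particles.

Here the common material is baseline antisense, and the rare material may be a polyadenylated fraction that responds to the mutation. A fivefold rise in 2% of the RNA lifts the total only 1.08-fold. More reads cannot enlarge that ratio, and the mutant could be passed as normal.

In bloodstream *T. brucei*, the two standard preparations expose different defects. Depletion detects the broad increase after histone H4v loss, but misses the local peaks seen with poly(A) selection after base J loss, probably because its baseline antisense is 10–100 times higher. So close a relative warrants checking. Spend the remaining money on stranded oligo(dT) libraries from the same six RNAs. Compare parental antisense between preparations to gauge the background, and examine mutant-to-parent ratios in both before reporting a negative.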